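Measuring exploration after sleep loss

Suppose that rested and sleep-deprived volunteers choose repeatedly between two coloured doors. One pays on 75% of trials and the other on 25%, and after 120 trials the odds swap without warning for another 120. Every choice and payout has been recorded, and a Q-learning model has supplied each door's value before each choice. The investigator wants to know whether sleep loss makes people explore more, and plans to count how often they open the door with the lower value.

Split the post-reversal count by direction before comparing groups. Call each volunteer's pre-reversal favourite "old". Compute the proportion choosing old when Q(old) < Q(new), then the proportion choosing new when Q(new) < Q(old), reporting both denominators.

The first proportion usually dominates the total, and stronger habit raises it without any extra exploration. Discarding early trials does not help, because habit can outlast value relearning by dozens of trials. The second runs against habit, but rests on few trials and may reflect fast relearning.

Next, score the plateau before reversal, where habit and value agree. General randomness should raise both phases. An excess confined to the old door afterwards suggests habit or slow relearning.

To model this, fit P(old) = logistic(βΔQ + κΔH), taking differences as old minus new. Each door's trace H starts at zero and moves a fitted fraction towards 1 when chosen, otherwise towards 0.

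These checks are not a validated correction. Unless they separate simulated habit-only (higher κ) and randomness-only (lower β) groups on your schedule, report a "lower-value choice rate" with both interpretations.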